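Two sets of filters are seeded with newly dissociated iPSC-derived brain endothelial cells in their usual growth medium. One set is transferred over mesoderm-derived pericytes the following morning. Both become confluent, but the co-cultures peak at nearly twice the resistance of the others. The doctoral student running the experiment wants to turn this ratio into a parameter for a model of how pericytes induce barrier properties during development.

Begin with where the current flows. Ions cross through ordinary junctions, with conductance J per unit area, and through imperfections left by replating, with conductance D. Parallel conductances add, so TEER = 1/(J + D).

The student wants the pericytes' effect on J. However, if D equals J, merely eliminating D doubles TEER with J unchanged. Since J is tiny, such a leak need not show under a microscope. Pericytes can repair plating damage, so the ratio cannot separate the two effects.

It follows that D must be minimized beforehand. **Seed with 10 µM Y-27632, fresh cells included**, to promote attachment and spreading. Remove it from both compartments at 24 hours, then place the inserts over pericytes in endothelial medium. Track blank-corrected resistance times area for a week, using duplicates from three or more differentiations.

This simplified picture has limited experimental backing, so include untreated monocultures and co-cultures as a check. If the drug alone matches the untreated co-culture and pericytes add nothing further, the ratio reflected repair. Only a gain beyond the stable, treated monoculture belongs in the induction parameter.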